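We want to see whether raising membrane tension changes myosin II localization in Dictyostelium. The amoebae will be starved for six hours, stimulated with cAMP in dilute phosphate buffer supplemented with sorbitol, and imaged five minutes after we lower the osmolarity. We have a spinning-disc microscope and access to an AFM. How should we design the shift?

You'll be setting an external condition to move something that the organism defends. Such defences can flatten the response until they are overwhelmed. Your amoebae expel water through contractile vacuoles, so I suspect a modest shift could do little, and unchanged myosin would be misread as indifference to tension.

Even stimulated HL-60 cells can keep their tether force and polarity when taken from 280 to 140 mOsm, with tension rising and polarity failing at 70. The mechanism is uncertain and labs disagree, so establish your own dose. Try half, a quarter and an eighth of the starting osmolarity at constant cAMP. Pull tethers from the same cells before and five minutes after, and use the smallest shift that consistently raises force. If none does, don't call the treatment a tension increase.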